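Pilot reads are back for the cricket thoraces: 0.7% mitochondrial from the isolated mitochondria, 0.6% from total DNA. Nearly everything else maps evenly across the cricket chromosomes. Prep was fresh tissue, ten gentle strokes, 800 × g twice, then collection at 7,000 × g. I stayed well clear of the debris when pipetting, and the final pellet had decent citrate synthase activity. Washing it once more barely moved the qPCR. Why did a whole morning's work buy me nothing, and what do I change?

Most likely, your 7,000 × g spin collected nuclear material along with mitochondria. Plenty of nuclear DNA can stay suspended at 800 × g, perhaps as small or broken nuclei, then pellet at collection and again with every wash. Citrate synthase shows that mitochondria are present, but says nothing about DNA purity, and one cricket nucleus holds as much DNA as a couple of hundred thousand mitogenomes. The even chromosomal coverage fits bulk nuclear carryover.

The cleaner mitochondria may be in the supernatant you discarded. After clearing, spin at 6,000 × g to remove nuclear material, then collect from its supernatant at 13,000 × g, each for 10 minutes at 4 °C. Crickets may need a different middle spin, so split a prep across 2,000, 4,000, 6,000 and 8,000 × g. Run mitochondrial and nuclear qPCR on both pellets from each, and choose the best final ratio with enough DNA for a library.

If that falls short, add DNase before lysis, since chromatin can stick to membranes and intact mitochondria protect their DNA. Gently resuspend a fresh pellet in 200 µL of EDTA-free isolation buffer with 5 mM magnesium chloride and 1 mM calcium chloride. Add DNase I to about 100 µg/mL and leave for 30 minutes at room temperature. Stop with 20 mM EDTA, wash twice in cold buffer containing EDTA, and lyse immediately with SDS and proteinase K. Disperse clumps fully, and don't freeze the pellet before digestion.

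Test this on one prep split three ways: untreated, DNase, and DNase plus 0.5% Triton X-100. Run mitochondrial and nuclear qPCR on equal volumes. You want the nuclear signal delayed by at least four or five cycles and the mitochondrial signal by no more than about one, which would put you around 5% or better. Triton should largely remove both. If both vanish without it, the mitochondria are leaky, so check buffer osmolarity and handle them more gently. If only Triton exposes the nuclear DNA, suspect trapped material and filter through fine mesh. If nothing moves, check the enzyme and magnesium.

Assay the first 800 × g pellet for citrate synthase too, because large muscle mitochondria can be lost with the myofibrils. If most activity is there, clear at 400 to 500 × g.

Expect very little DNA from a successful prep, and plan on a low-input library kit. If you only need assemblies, though, skip isolation: at 0.6%, about 300 Mb of total DNA reads already gives roughly 100×.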